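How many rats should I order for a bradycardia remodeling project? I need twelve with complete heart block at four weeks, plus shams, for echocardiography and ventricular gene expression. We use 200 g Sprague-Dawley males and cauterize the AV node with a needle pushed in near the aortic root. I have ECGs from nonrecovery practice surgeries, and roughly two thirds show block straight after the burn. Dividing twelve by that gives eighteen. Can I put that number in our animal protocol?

Eighteen could leave you with almost no usable hearts, because your calculation treats block on the table as survival with block a month later. Energized needles tend to seize in the myocardium and tear it as you withdraw. You could lose half or more to bleeding, and survivors may regain conduction. A thicker needle can improve the immediate ECG without solving the bleeding.

Fix the operation before estimating its yield. The node can be destroyed without entering the tissue.

1. Round and polish the end of a straight wire, 0.8 mm in diameter and about 3 cm long. Attach it to your pencil with insulating tape. Do not go up to 2 mm, which hits the aorta and kills most animals.
2. With the rat anesthetized, ventilated and given analgesia, open between the right third and fourth ribs. Draw back the auricle with a pointed cotton swab.
3. Locate the fat pad at the aortic root. Let the tip sit on the muscle between pad and aorta, neither puncturing the muscle nor touching the vessel.
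4. Apply 25 W for 3 seconds in coagulation mode. P waves should become independent of a slow, regular escape rhythm. If they have not after one minute, apply once more.
5. Monitor closely for two hours, then record five-minute ECGs after one, two and four weeks. These can miss intermittent conduction.
6. Confirm nodal scarring by trichrome staining against shams given the same contact without power.

Now calculate p as rats alive and blocked at four weeks divided by all rats that underwent ablation. Order 12/p, rounded up, plus shams. If p were 0.75, for example, you would need sixteen.

Get p from your own recovery pilot. Support for this technique is limited, and some groups do well with needles, so a borrowed success rate may mislead you.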